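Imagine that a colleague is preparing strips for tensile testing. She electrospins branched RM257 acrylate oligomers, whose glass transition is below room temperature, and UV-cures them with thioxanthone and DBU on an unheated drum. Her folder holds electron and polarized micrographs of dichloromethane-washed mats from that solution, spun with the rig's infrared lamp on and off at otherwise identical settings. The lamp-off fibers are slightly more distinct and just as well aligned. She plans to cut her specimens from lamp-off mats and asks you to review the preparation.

A washed mat has to be judged on both its fiber definition and its mesogen alignment, because either can fail while the other holds. In this family of soft oligomers, infrared warming of the collector normally improves both. A reviewer would therefore have reason to suggest a drum near 50 °C if someone had left it cold merely to keep the fibers from fusing or relaxing.

Her choice rests on the images in her folder. They cover the same solution on the same equipment, with only the lamp changed, and they show both properties after washing. Since the unheated mats are at least as good on each count, her own comparison settles the choice for these specimens.

The preparation can be approved as written. She should cut strips at a consistent angle to the winding direction, measure their dimensions and record the collection conditions in her methods, as for any tensile series. She can then proceed to testing with the lamp-off mats.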